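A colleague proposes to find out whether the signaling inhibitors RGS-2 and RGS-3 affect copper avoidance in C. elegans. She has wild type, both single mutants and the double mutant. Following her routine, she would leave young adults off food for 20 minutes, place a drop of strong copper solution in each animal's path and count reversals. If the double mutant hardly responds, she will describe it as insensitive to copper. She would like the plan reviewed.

Most people would start as she does, with one wait shared by all strains. With quinine, however, these mutants change as time off food passes. The singles avoid a strong dose poorly at 10 minutes, yet by 30 they avoid it normally and overreact to a dilute one. The double takes about 45 to 60 minutes to get there. That pattern isn't established for copper, but if it carries over, her 20-minute test could record a passing defect as lasting insensitivity, however well matched the controls.

She should begin with a small check on wild type and the double mutant, the likeliest to mislead. Move well-fed young adults to food-free plates, and test a strong and a dilute copper dose at 10, 20 and 60 minutes. Use fresh worms each time and include a buffer control.

For each dose, follow the difference from wild type. If it appears, closes or reverses beyond sampling noise, test all four strains with both doses at 10, 30, 45 and 60 minutes. If it stays steady at both doses, keep 20 minutes for that mutant and report the wait with the dose.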